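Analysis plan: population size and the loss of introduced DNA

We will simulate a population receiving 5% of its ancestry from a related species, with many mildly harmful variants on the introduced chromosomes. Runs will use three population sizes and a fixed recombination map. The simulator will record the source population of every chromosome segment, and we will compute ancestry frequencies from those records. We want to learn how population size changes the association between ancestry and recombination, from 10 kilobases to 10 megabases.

A hurried reviewer might discard our smallest scales as detection artifacts, and would thereby throw away valid results. That concern belongs to ancestry inferred from sequence. In people of European descent, Neanderthal maps produced by different programs agree well above several megabases but weakly at tens to hundreds of kilobases. Missed short segments are a suspected contributor, and such data need a comparison of programs before selection is inferred.

Our frequencies come from the simulator's own record of descent. Every segment is counted regardless of length, with no detection step or probability cutoff. There is consequently no ancestry program to compare with another.

We will place true ancestry frequency and recombination on an even grid and separate each into scales using the maximal overlap Haar wavelet transform. For each run, we will correlate the two sets of coefficients at every scale. Variation among replicate runs will provide the uncertainty. We will compare the three population sizes over the full planned range, including 10 kilobases, and interpret the differences as properties of the model.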